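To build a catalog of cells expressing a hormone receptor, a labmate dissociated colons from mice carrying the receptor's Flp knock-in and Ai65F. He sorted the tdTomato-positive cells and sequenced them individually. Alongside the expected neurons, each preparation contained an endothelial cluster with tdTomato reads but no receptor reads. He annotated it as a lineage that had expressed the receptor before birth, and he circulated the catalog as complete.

Cells enter such a dataset whenever they make enough tdTomato to pass the gate, whether or not Flp was responsible. Ai65F has its own promoter and can be active without Flp in vessels of the gut, trachea and bladder. The endothelial cluster is therefore probably background, and missing receptor reads cannot distinguish that from prenatal expression.

He should image and sort colon from reporter-only mice with the same copy number, preparation and gates, adding an endothelial marker. If their endothelium is red too, the annotation must go. If it is clean, lineage history becomes worth testing. This check matters because the evidence for vascular background is thin and qualitative.

The sort also discarded every expressing cell that failed to turn red. He should assay unsorted tissue for receptor transcript and divide labeled, transcript-positive cells by all transcript-positive cells. Good capture in another organ is no substitute, since the same cross can find most expressing cells there and miss most here.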